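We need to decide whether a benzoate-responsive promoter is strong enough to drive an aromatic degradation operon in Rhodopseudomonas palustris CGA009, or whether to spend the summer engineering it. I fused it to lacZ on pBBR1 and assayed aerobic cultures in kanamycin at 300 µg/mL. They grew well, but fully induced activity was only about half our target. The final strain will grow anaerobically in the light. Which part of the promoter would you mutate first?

Leave the promoter alone until you know how much plasmid those cultures contain. With lacZ on pBBR1, kanamycin can let CGA009 grow with fewer plasmids than chromosomes, costing enough activity to explain your entire shortfall.

Replace the marker with gentamicin resistance, select at 300 µg/mL, and repeat the induction beside a kanamycin version. Point both cassettes away from the reporter so that their transcription does not inflate it. Harvest total DNA in mid-exponential growth and calculate marker copies divided by chromosomal dxs copies, using qPCR standards with 90–110% efficiency. A result under one means the activity is no fair measure of your promoter. Extra kanamycin is a poor remedy, since it slows growth without any established benefit.

Next, treat wild type with each drug in both growth modes. Record time to arrest, and give survivors ten days on antibiotic-free agar. Prefer rapid, irreversible arrest.

Finally, measure copy number with the actual operon in the light, because cargo matters and gentamicin's advantage there is only inferred. Engineer the promoter if a well-maintained construct still misses your target.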